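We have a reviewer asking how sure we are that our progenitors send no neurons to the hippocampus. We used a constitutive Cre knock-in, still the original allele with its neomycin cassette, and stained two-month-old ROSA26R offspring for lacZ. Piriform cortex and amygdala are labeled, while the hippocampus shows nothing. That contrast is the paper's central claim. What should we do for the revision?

Start with Cre, because missing stain needn't mean missing descendants, and ROSA26R covers most adult forebrain neurons given effective drivers. Remove the cassette, which can reduce recombination, and confirm activity precedes hippocampal neurogenesis.

Then compare separate ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ crosses at matching ages and levels. Tau won't show progenitors, but hippocampal neurons found only there would indicate a false negative. Reports vary by lab: ROSA26R apparently overlooks some Fgf8-CreER and Fgf17-CreER neurons, even near birth. Those observations are qualitative and lack an explanation, so check whether your line behaves similarly.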